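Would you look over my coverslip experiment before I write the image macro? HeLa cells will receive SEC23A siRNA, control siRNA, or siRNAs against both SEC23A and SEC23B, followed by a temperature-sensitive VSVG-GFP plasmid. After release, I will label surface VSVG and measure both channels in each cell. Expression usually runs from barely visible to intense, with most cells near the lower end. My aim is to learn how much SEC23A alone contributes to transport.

Have the macro save every cell's values, with no upper GFP limit. SEC23A knockdown lowers transport by around a tenth at low-to-medium expression, where SEC23B sustains most of it, and by nearly a third at high expression. Treat those sizes as rough, since the evidence is limited. Your overall mean would sit near the smaller figure.

1. Confirm that exposure and surface labeling are below saturation, and accept all healthy transfected cells, even those with no surface label.
2. Compute (surface − background)/(GFP − background) per cell.
3. Set GFP bins from your distribution before examining treatment effects, keeping them identical across coverslips.
4. Compare SEC23A knockdown with control bin by bin over independent repeats, checking for similar GFP. Photograph more fields if intense cells are scarce.
5. Rerun with shifted boundaries to test the conclusion.

The double knockdown is a good positive control, but its block shows without binning, so it cannot prove that averaging would catch a milder defect. State SEC23A's contribution for each expression range, merging them only if the effect is flat.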